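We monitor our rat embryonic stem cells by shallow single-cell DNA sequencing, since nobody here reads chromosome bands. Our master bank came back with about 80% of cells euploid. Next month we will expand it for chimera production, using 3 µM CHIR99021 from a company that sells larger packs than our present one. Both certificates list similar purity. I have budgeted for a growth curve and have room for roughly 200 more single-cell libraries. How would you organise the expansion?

Spend those libraries on comparing the two inhibitors before you expand. CHIR99021 from a different company can leave rat embryonic stem cells with twice the aneuploidy, or more, after about three passages. Growth and survival may look unchanged, so your curve could pass a harmful product. Your 80% applies to cells grown in the present one.

First, keep the bank and any working cultures away from the new compound, and set aside enough of the old for a control.

Second, thaw one characterised vial and divide it between two media, identical except for the inhibitor's source. Passage both at least three times at roughly 48-hour intervals. A second thaw is worthwhile if funds allow.

Third, collect about 100 cells from each arm. Distribute both arms across the same library plates and sequencing run, and apply identical quality filters. Call whole-chromosome gains and losses with the labels hidden, and record which chromosomes change. Look across the whole genome, because the most affected chromosome varies between lines.

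Fourth, calculate each arm's euploid fraction, p, from its n usable cells. The drop is p_old − p_new, give or take 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new] at about 95% confidence. If both arms are near 80%, your numbers give a margin of about 11 percentage points.

Fifth, apply limits you chose beforehand. Use the larger packs only if that arm meets your injection standard and the interval's upper end is below the largest drop you would accept. Sequence more cells if the answer is unclear. If it fails, discard the exposed cells and expand a fresh vial in your present product.

Finally, file supplier and lot with each result, and send cells out for banding before injection, since read depth can miss whole-genome doubling.

The evidence for supplier effects is slim and cannot predict how your product will behave, which is why your own comparison should decide.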